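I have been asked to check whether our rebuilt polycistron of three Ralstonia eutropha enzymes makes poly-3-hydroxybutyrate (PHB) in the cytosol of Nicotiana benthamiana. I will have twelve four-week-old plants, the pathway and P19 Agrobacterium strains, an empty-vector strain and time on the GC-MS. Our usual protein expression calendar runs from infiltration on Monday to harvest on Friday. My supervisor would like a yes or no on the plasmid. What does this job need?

Cytosolic PHB can be undetectable in these leaves on days 3–5, even with a working pathway and reporter expression at its height. The evidence for that is slim, but it means I couldn't honestly report a Friday blank as a no. Infiltrating again on day 5 and harvesting on day 13 gives quantifiable polymer, so I need the growth shelf for two weeks.

On day 0, I'll bring the pathway and P19 strains to OD600 1.0, mix them equally and infiltrate marked mature leaves. Controls will get empty vector and P19, with identical handling throughout.

On day 5, I'll take a few samples, since my construct might be measurable early. I'll also need fresh cultures that day to put an identical mixture into the remaining leaves. I don't know whether the benefit comes from time or from the extra dose, so my main group gets both. I can leave a few leaves with one dose, and simplify future runs if they yield as much on day 13. The effect on leaf health isn't established, so I'll check daily and harvest early if they start dying.

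For the assay, I'll wash 20–250 mg of tissue once in 4 mL methanol and twice in 4 mL ethanol, an hour each at 55 °C. The residue gets 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate, then four hours at 100 °C. After cooling, I'll add 4 mL of 0.9 M NaCl and silylate 25 μL of the lower phase. I'll read m/z 189 against the internal standard at 203, with pure PHB for calibration.

A blank day-13 immunoblot won't count against the plasmid, because PHB can be there without detectable enzyme. If all the chromatograms are blank, a PHB-spiked leaf will tell me whether to suspect the assay or the construct. Unless day 5 gives a clear yes, my verdict waits for the day-13 samples.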